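Substances that travel with a target can prevent us from seeing it. Diatoms, which are microscopic algae, secrete a sugar polymer that specific enzymes can detect. Yet concentrated, desalted medium can give no signal, possibly because other retained polymers inhibit the enzymes. Ion-exchange purification makes detection possible. Keeping the target is therefore only half of sample preparation.

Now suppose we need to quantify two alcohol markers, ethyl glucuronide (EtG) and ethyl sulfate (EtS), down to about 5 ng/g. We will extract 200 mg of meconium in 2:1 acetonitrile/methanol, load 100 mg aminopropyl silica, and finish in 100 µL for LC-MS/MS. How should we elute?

We too are concentrating a mixture, so anything released with our markers may impair their detection. Meconium corresponds to the medium, and the spectrometer to the enzymes. Methanolic ammonia, excellent for standards, releases large interferences here and would probably cost us low positives.

The solvents that avoid this are something you have to be told. After a methanol wash and drying, use 5:95 ammonium hydroxide (25%)/acetonitrile. It elutes EtS while EtG and impurities stay bound, plausibly through hydrophilic interactions. Then 1% formic acid in methanol removes impurities without dislodging EtG. Rinse with methanol, dry again, and raise the acid to 3% to collect EtG. Use 1 mL of each, preserve that order, and evaporate the two fractions separately.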